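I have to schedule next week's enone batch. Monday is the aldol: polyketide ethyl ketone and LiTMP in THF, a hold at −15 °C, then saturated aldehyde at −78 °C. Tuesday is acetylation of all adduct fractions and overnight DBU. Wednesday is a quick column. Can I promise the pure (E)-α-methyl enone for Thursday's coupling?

This timetable leaves no room for an isomer separation, so it trusts the final reaction to forget how its starting mixture arose. Reactions often don't forget. When different diastereomers favour different products, an upstream change survives unnoticed until the end.

Monday's warm hold could be such a change, probably acting through the aldol ratio. The limited experience with these ketones says that exceeding −30 °C means about a quarter Z. I'd discover that on Wednesday, too late to start again.

To protect Thursday I must secure the alkene geometry during enolization, without counting on DBU. After adding 2 equivalents of LiTMP, I'll stir for half an hour at −78 °C, warm just to −50 °C by internal probe for 20 minutes, and recool. I'll book NMR time for Wednesday's crude product. If Monday's probe passes −30 °C, I'll either restart colder that day or postpone the coupling to allow a separation.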